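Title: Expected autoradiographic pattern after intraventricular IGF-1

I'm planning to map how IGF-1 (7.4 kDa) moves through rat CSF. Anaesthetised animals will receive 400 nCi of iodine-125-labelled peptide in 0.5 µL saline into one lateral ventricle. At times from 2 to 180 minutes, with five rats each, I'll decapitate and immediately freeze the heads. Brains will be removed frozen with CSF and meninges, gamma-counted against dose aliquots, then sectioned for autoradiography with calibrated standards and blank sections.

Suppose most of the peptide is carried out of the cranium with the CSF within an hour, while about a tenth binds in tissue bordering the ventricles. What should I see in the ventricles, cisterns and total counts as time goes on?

Freezing the head immediately holds CSF in place, so the sections show tracer in fluid spaces as well as tissue, while gamma counting gives the fraction of the dose remaining. Both methods detect iodine-125, whatever it is attached to. For breakdown to change the picture, much of the peptide would have to be degraded during its brief passage through CSF. That is unlikely, since CSF has little proteolytic or deiodinating activity and most of the dose leaves within an hour. Some metabolism of bound peptide may trim the late signal, but it should not alter the main sequence.

At 2 to 5 minutes, expect intense label in the injected lateral ventricle, already extending through the third ventricle and aqueduct towards the fourth, with much less in the opposite lateral ventricle. Total counts should be near the injected dose.

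Over roughly 5 to 30 minutes, the ventricular lumens should fade as the cisterna magna and basal cisterns fill. The cisterns will peak later than the ventricles and then fade in turn, with total counts falling steeply as CSF leaves the cranium.

By 60 minutes most activity will be gone. From then to 180 minutes, totals should level off towards a tenth of the dose, roughly 40 nCi, perhaps declining slowly. Late sections should show nearly empty ventricles and cisterns, with a narrow labelled rim of periventricular tissue, strongest on the injected side, and little in deep parenchyma.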